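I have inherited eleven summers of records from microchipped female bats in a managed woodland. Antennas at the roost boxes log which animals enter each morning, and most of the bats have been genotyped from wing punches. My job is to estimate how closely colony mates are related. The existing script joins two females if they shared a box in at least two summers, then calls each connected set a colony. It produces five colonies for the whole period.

Nothing in that script can undo a link. If neighbouring colonies slowly moved in together, it would declare them one from the beginning, and mixing unrelated families would dilute my estimate. Searching for one wandering female would not help, since many bats would connect them.

So I need each summer's structure before I accept any colony, and I will leave the genotypes closed meanwhile. For each pair I will compute the half-weight index, 2x/(a+b), with x as days sharing a box and a and b as each bat's days detected. Then I will split each colony's summer network using eigenvector-based modularity. Scores beyond about 0.3 deserve attention, while summers with long antenna failures cannot reassure me.

Next comes a table of days the subsets roosted together and apart, summer by summer. A lasting climb to almost daily sharing means I keep the original colonies and note when they fused. Irregular sharing means one colony with named modules.

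I am borrowing thin evidence from whales, without a tested boundary, so I will calculate relatedness under both groupings.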